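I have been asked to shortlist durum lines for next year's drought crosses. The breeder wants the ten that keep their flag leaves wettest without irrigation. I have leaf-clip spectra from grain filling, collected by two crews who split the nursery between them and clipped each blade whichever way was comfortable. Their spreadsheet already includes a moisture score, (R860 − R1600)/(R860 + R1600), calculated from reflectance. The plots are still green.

Sorting that column could select for clipping habits. A flag leaf's underside reflects more near-infrared and less at 1600 nm, so it scores wetter, although the strong water bands favor the top. Structure or composition is the likely cause.

I will rescan leaves on both faces and test the paired score differences. If they differ, I will fit the PROSPECT leaf model to the original spectra and rank on equivalent water thickness. Evidence that this escapes face bias is limited, so my paired scans must confirm it before I name any parents.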